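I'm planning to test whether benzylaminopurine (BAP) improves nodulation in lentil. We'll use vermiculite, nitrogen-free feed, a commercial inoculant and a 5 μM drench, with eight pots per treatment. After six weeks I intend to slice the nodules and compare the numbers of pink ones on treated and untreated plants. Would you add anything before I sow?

Yes, add uninoculated lentils given the same drench, and grow them beside solvent controls with and without inoculant. In chickpea, BAP produces uninfected pseudonodules that look pink inside once mature, though the colour hasn't been put into numbers. Whether lentil does likewise is an open question. If it does, you could credit BAP with infections that never occurred.

Wait for mature structures, halve them and note their colour. Set some from each group, pink ones included, in 3% agarose, cut 100 μm slices and apply 0.05% toluidine blue at pH 4.4. In chickpea, infected cells are large and dark purple, while pseudonodule cells are smaller and clear inside. Your inoculated solvent plants will supply the lentil reference.

If uninoculated roots seem infected, see whether isolates from surface-sterilised structures nodulate sterile-grown lentil, with true nodule isolates alongside. Correct any contamination and repeat.

Otherwise, keep your colour count if only infected nodules are pink, and switch to scoring sections if any pink structures lack infected cells.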